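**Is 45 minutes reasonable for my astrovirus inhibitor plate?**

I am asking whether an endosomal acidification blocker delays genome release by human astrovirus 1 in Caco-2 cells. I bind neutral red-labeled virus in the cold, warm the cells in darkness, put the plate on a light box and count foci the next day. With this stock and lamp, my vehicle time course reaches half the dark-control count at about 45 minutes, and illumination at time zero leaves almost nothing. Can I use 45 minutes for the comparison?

Illuminate the treated and vehicle wells at 45 minutes, just as you propose. That puts your controls halfway up their curve, where a delay should be easy to see.

A genome release half-time becomes a poor guide when the warming interval ends with neutralizing antibody. Astrovirus can take considerably longer to escape antibody than to release its genome, around two hours with polyclonal serum, so that design needs its own calibration. You end the interval with light, and your time comes from the same stock, cells and lamp. There is therefore no reason to lengthen it or run another curve.

Keep the lamp distance, exposure and temperature as they were, and protect the plates from stray light. Include replicate dark wells for both conditions. For each condition, divide illuminated foci by its own dark foci, which accounts for effects on overall infection. Provided the dark wells still have enough foci to count reliably, a smaller light-resistant fraction with the blocker supports delayed genome release.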